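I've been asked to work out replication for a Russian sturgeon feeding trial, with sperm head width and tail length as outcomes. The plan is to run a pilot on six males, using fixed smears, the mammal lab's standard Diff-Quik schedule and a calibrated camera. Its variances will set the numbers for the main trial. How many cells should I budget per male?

Before calculating, I notice that everything rests on a borrowed preparation preserving dimensions. Replication reduces random scatter, but a distortion introduced during processing survives any amount of averaging. More cells just pin down the wrong value more tightly.

This pilot would give me inflated heads and no usable tails. I can't assume that swelling leaves the variance alone, either, since its extent and cause are unknown. I could end up sizing the whole trial around an artefact.

So the stain has to be settled first. Fixation doesn't stop Diff-Quik from swelling Russian sturgeon sperm heads, and plain eosin swells them too. No tested timing preserves the head while showing the tail clearly. Spermac does both, and agrees closely with electron microscopy.

I'll run the pilot with 5 minutes in Spermac fixative, 15 minutes of drying at 37 °C, and a minute each in A, B and C, with tap-water washes after each. After air-drying and inspecting a few slides for rounded heads, I'll measure about 30 cells per male at 1000× and calculate the number of males from those data.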